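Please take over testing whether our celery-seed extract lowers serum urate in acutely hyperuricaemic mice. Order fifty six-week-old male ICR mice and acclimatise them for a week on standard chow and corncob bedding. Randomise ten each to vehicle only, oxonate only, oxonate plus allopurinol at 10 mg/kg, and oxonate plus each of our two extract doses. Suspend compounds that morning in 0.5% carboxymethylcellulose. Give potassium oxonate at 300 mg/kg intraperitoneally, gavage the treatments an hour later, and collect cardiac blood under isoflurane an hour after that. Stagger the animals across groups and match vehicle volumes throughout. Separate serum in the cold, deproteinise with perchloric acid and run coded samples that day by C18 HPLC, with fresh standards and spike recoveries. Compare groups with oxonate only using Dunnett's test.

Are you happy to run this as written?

Let us put the doses and the clock on the board. A mouse of roughly 30 g receives 9 mg of oxonate and, in the positive control, 0.3 mg of allopurinol. At a typical dosing volume of 0.3 mL, these are about 30 and 1 mg/mL, both manageable in fresh carboxymethylcellulose suspensions.

Could the oxonate wear off before we sample? It inhibits uricase reversibly, so the rise in urate is temporary, but it should last a few hours, and we bleed at two. The opposite worry is that treatment comes too late, since blocking production does not remove urate already made. However, mice turn over their small urate pool quickly, and renal excretion and residual uricase keep draining it. Allopurinol is absorbed within roughly tens of minutes, so an hour should reveal a fall. A slowly acting extract could be missed, but our question concerns an acute effect.

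Next we consider the tube. Mouse blood contains xanthine oxidase, which can keep making urate from purines released by cells. Allopurinol carried over in the sample would suppress this and exaggerate the treatment difference. That matters most when blood stands warm, whereas cold separation slows the reaction and perchloric acid stops it. Spike recoveries will expose urate lost during precipitation, and chromatography avoids the interference that plant antioxidants cause in peroxidase colour assays.

Do we have enough sample and time? A cardiac bleed should give roughly 200 to 400 microlitres of serum, against an injection of about 20, and urate at tens to hundreds of micromolar is easily detected. Fifty runs at roughly ten minutes each take a little over eight hours, plus standards, which is long but workable with an autosampler. Staggering keeps the dosing intervals equal and spreads time of day across groups.

I am fairly confident that none of these risks is large enough to mislead us, and the vehicle and allopurinol groups will show whether the model worked. We should run it as written.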